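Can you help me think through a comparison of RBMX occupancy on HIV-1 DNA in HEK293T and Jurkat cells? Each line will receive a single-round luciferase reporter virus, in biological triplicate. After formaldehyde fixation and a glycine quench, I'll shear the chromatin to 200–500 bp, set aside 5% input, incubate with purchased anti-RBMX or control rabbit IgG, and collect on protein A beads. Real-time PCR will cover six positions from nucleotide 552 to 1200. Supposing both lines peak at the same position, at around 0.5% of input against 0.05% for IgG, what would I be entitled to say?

You could say that RBMX ChIP enriches the same region of HIV-1 DNA in both lines, at about tenfold over IgG, supporting RBMX association with that region in both HEK293T and Jurkat cells. Provided the triplicates agree, that is a respectable result, and 0.5% of input is a reasonable recovery for a chromatin-associated protein.

Could the antibody simply be bringing down DNA nonspecifically? The IgG sample measures sticking to beads and antibody in general, and accounts for only a tenth of your signal. The other amplicons add an internal comparison, since indiscriminate DNA capture should give similar percentages of input across the region, whereas you have a peak. To mimic that, the antibody would have to recognize another protein concentrated at that same place in both lines. IgG cannot exclude this, but nothing you describe points to it, and with an antibody that detects the expected band and immunoprecipitates RBMX, I would accept the ordinary interpretation.

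Describe the location at the resolution you have. Your six positions span about 650 bp and your fragments are 200–500 bp long, so neighbouring amplicons will often report on the same fragments. The peak therefore identifies a region of a few hundred bases. Formaldehyde also captures indirect contacts, so "associates with" is the right wording for a protein that could be held there by DNA, nascent RNA or a partner.

For the comparison, percent input normalizes for how much viral DNA each line contains, so different infection efficiencies do not in themselves distort it. Plot all six positions for RBMX and IgG, showing each replicate, and report that the two lines have a shared peak with similar enrichment. The association is thus present in a T-cell line as well as in HEK293T cells.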